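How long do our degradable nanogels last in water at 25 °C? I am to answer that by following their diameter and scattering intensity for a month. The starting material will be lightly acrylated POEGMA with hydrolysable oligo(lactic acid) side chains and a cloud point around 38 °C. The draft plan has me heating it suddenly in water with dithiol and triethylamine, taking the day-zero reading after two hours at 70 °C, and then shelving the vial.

A shelf-life curve needs intact gels at the storage temperature on day zero, and this draft won't provide them. With this polymer, sudden heating in water gives tidy particles that simply dissolve at 25 °C. I would lose the signal by the first storage reading and could mistake that for rapid hydrolysis.

So the biggest change is in the synthesis. Particles formed by dripping a THF solution into hot water do survive cooling, most likely because thiol-acrylate links tie the chains together. Either preparation reads roughly 150 nm while hot, which makes that number useless as proof of a network.

My feed will be 1 mL of THF containing 0.5 mg of polymer, catalytic triethylamine and 97 µL of 2,2′-(ethylenedioxy)diethanethiol solution at 0.97 g/L in THF. Working in the fume hood with a vented vessel, I will drip it into 3 mL of briskly stirred pure water preheated to 70 °C. I will hold that temperature for two hours and let the THF leave during hour one. I will also run the whole procedure with the dithiol omitted.

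Buffered saline and DMEM stay out of this. Even uncrosslinked polymer heated in salt solution or that medium leaves a precipitate after cooling, which I could wrongly count as surviving gel.

To qualify the batch, I will follow size and intensity in pure water through 70 °C, 25 °C and a return to 70 °C. I require swelling followed by shrinkage, together with dissolution of the sample lacking dithiol.

The baseline must change too. Cooling nearly triples the diameter, so comparing stored samples with a hot reading would make ordinary swelling look like ageing. I will equilibrate the qualified batch at 25 °C, call that reading day zero, and take every later point at the same temperature, concentration and instrument settings.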